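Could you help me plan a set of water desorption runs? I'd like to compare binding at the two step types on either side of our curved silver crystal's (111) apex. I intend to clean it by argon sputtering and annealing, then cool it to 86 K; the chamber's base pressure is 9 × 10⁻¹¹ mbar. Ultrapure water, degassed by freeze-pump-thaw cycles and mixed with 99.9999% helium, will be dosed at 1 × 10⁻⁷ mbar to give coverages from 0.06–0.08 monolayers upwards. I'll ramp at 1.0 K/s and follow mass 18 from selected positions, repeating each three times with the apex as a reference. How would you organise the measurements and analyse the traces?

Let's follow a step site as the crystal cools and waits. Could carbon monoxide claim it first? Even if the whole background were CO, arrivals would amount to roughly 0.1 monolayer per hour, which matters only if they stay. CO binds silver weakly, at roughly 0.2 eV, so at 86 K it leaves within seconds, or perhaps a minute at a stronger site. That gives around a thousandth of a monolayer at most, and it departs well before water does. Helium doesn't stick, and its impurities add only about 10⁻¹³ mbar.

Background water does stay, but over a few minutes it adds under roughly 0.01 monolayer. A flash before dosing and a short, fixed wait keep it small.

Now we follow a dosed molecule. It lands, diffuses and joins a cluster, preferentially at a step, remaining there until the ramp frees it at roughly 150 K. Our signal therefore reflects hydrogen bonding as well as step binding, which makes matched coverage important.

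We can run this as planned. We pair positions of equal step density on the two sides, shuffle their order, and bracket them with apex runs and an occasional undosed blank. We start at 0.06–0.08 monolayers, where steps count most, then increase the dose. After subtracting backgrounds, we integrate for coverage and compare peak temperatures and leading edges, checking the desorption order before extracting energies. Finally, we plot the shift from the apex against step density for each side. Expect modest shifts that fade at higher coverage, with the side desorbing later at matched density and coverage stabilising water more strongly.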